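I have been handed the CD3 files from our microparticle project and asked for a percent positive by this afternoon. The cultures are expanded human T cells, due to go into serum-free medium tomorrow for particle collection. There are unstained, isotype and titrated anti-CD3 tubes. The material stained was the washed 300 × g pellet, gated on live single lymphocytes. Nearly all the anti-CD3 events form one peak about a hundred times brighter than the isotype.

Do I need anything more before putting a number on this? An isotype comparison becomes misleading when the stained objects are microparticles. An antibody can stick to them more than its isotype does, producing a shift with no antigen present. For that measurement I would want identically prepared particles from CD3-negative cells, stained with the same antibody.

These events, though, come from the low-speed pellet and sit in the live lymphocyte gate. They are intact T cells. This is routine phenotyping of an abundant lineage marker, with a peak far clear of background, so sticking to microparticles has no bearing on it. The tubes I have are enough.

I will check the singlet and viability gates, confirm that the unstained and isotype peaks sit low, and place the CD3 boundary in the clear gap above them. Then I will report CD3-positive events as a percentage of live single lymphocytes, along with the median fluorescence. I will label the result as the phenotype of the starting cells and send it today.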